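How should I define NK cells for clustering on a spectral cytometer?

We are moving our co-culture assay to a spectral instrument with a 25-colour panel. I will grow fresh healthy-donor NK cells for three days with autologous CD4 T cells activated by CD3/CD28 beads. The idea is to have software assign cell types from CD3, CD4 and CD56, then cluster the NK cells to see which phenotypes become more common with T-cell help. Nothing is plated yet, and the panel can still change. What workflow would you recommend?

Label the NK cells before co-culture, and use that label to choose the events that go into clustering.

During contact with activated CD4 T cells, a fraction of NK cells acquire surface CD3 from the T cells, and many stain dimly for CD4. The CD3 really is on the cell, so a spectral instrument will detect it just as a conventional one does, and better unmixing will not remove it. Software that requires NK cells to be CD3-negative will assign roughly 5–40% of them to other groups, such as T cells or NKT-like cells. Your cluster frequencies would then come from an incomplete population in the very condition you care about.

Here is the workflow:

1. Make room for CFSE in the panel, and prepare CFSE-stained cells as an unmixing reference.
2. Stain the purified NK cells with 5 µM CFSE for 10 minutes at room temperature, and wash.
3. Add them to the unlabelled T cells. Put some of the same labelled batch in NK-only wells as controls.
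4. At harvest, stain for CD56, CD16, CD3 and your other surface markers for 30 minutes at 4 °C in the dark. Include a viability dye.
5. After unmixing, gate on live, CFSE-positive singlets. The dye dilutes with division, so include the dimmer generations.
6. Export those events without any CD3 or CD4 exclusion.
7. Leave CD3 and CD4 out of the clustering inputs, so that they do not split off NK cells as an apparent new lineage. Display them on the finished clusters instead.

When you annotate the results, do not call the CD3-positive cells the helped subset. Contact with activated CD4 T cells strongly increases NK killing, but whether those particular cells are the better killers is unsettled.

For your comparison, cluster the CFSE-positive events from mixed and NK-only wells together, and report each cluster as a percentage of all live, labelled singlets in its sample.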